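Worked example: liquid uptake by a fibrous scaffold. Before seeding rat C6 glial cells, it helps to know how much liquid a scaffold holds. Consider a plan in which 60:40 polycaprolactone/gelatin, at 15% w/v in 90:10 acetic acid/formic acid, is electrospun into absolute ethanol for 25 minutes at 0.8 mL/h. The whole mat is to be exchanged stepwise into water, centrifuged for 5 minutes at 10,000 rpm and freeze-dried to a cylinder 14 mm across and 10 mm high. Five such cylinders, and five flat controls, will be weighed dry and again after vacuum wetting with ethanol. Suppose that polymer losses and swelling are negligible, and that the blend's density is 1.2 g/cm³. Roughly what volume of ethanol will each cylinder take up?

The centrifugation step stands out, because spinning wet fibres could pack them and squeeze out the pore space that the cells need. Whether it has done so depends on how much of the finished cylinder is solid, which we can calculate.

The volume of solution spun is 0.8 mL/h × 25/60 h = 0.33 mL. At 150 mg/mL, this contains 50 mg of polymer, which occupies 0.050 g ÷ 1.2 g/cm³ = 0.042 cm³.

The cylinder's overall volume is π × (0.7 cm)² × 1.0 cm = 1.54 cm³. Polymer therefore makes up only 2.7% of it, leaving a porosity of about 97%.

These dimensions apply after centrifugation and freeze-drying, so any compaction is already counted. To bring the porosity down even to 80%, the same fibres would have to be pressed into a disc about 1.4 mm high. At 10 mm, the scaffold is still almost entirely empty space.

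Ethanol wets the fibres readily, and the vacuum removes trapped air from the connected spaces between them, so uptake should be close to the pore volume: 1.54 − 0.04 = 1.50 cm³. With ethanol at 0.789 g/mL, the balance should show a rise from about 0.05 g dry to roughly 1.23 g wet.

**Each cylinder will take up roughly 1.5 mL of ethanol**, or about 24 times its dry weight.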